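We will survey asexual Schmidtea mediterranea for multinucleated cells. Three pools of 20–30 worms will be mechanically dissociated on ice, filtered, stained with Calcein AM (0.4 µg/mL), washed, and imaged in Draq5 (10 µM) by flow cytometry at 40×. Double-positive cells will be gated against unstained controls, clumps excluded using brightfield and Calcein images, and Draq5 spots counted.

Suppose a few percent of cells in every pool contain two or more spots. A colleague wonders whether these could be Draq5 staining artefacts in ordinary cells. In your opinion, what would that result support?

That result would support a small, reproducible population of multinucleated cells in the dissociated worms. Draq5 staining artefacts are an unlikely explanation.

For the colleague's suggestion to hold, the dye would have to produce separate, bright, nucleus-sized objects inside cells with only one nucleus. Draq5 binds double-stranded DNA, and 10 µM is an ordinary working concentration. Mitochondrial DNA and cytoplasmic background give far less signal than a nucleus, while any dye specks would generally be small and irregular. Uneven chromatin staining can occasionally split one nucleus into two counted spots, but those lie within a single nuclear outline. At 40×, nuclei several micrometres across are large enough for these cases to be told apart in the images already being collected.

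The design also addresses the more natural way of getting two nuclei into one event, which is two cells stuck together. Filtering removes large aggregates, and the brightfield and Calcein images allow touching cells to be rejected by their outlines. Calcein retention indicates an intact cell body around the nuclei. Ordinary cells caught in anaphase or telophase could add a few two-spot events, but these are brief stages in the dividing minority and should fall well short of a few percent of all cells.

Agreement across three pools makes a single poor preparation unlikely too. I would report the multinucleated percentage for each pool, with the distribution of nuclear counts and representative images.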